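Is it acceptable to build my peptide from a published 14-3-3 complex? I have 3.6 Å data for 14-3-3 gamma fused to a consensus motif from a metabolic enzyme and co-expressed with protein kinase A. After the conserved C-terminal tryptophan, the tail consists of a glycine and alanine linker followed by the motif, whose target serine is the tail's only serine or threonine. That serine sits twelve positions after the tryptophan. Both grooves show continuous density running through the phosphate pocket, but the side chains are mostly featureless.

The usual approach is to copy a known complex, and its flaw is that it assumes which residue carries the bound phosphate. That matters when a fusion's linker contains serine or threonine. Protein kinase A can apparently phosphorylate a linker serine just ahead of the motif's arginines, and that stretch can bind backwards. Poor maps then call for counting residues from the folded domain and testing both directions.

Your tail has only one residue that this kinase can phosphorylate, so there is no rival site. Twelve positions also give enough length for normal binding. Go ahead as usual.

Calculate a difference map before adding peptide, and confirm that the pocket peak belongs to the continuous density. Superpose a good published complex, put your phosphoserine in the pocket, and keep the normal direction. Substitute your own residues, trim whatever lacks density, and refine with tight restraints. Finish by checking each groove against an omit map. Leave any invisible linker residues unmodeled, and keep that linker design for future constructs.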